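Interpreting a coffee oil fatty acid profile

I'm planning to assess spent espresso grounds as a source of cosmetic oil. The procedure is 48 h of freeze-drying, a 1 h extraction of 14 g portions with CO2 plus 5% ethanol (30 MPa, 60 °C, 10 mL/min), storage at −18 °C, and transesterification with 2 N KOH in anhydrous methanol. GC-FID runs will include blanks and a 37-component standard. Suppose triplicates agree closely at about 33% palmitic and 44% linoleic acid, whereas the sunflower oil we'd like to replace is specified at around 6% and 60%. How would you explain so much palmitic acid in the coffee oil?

Your detector responds to almost any eluting organic compound, so something could be hiding under methyl palmitate. But if the oil really held only 6% palmitic acid, an interferent would have to supply over four fifths of that peak. Coffee diterpenes and sterols normally elute well away from it, extracted caffeine is too scarce, and your blanks would reveal laboratory contamination.

Selective recovery is also worth considering. CO2 can favour lighter lipids early in an extraction, and methanolic KOH leaves free fatty acids unmethylated. However, palmitic and linoleic acids largely share the same triglyceride molecules in coffee, which limits how far either step can separate them. I would expect shifts of roughly a few percentage points, far short of your 27-point gap.

The explanation is that coffee oil is naturally rich in palmitic acid. The seed stores it in triglycerides and diterpene esters, most of which survive roasting and stay in the grounds after brewing. About 33% palmitic and 44% linoleic acid is a typical profile, and you can report it as percentages of total fatty acid methyl esters. Expect a more saturated oil than sunflower, more prone to clouding or thickening when cool, so substitution may need some reformulation.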